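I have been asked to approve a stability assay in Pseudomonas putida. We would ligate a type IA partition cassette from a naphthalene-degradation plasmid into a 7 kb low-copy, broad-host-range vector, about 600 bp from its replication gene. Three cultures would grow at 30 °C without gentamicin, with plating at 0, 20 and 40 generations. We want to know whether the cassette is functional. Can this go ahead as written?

What makes me pause is the short distance between a protein loading site and a gene on which the readout depends. When a protein binds at one place and then ranges over the surrounding DNA, it can switch off genes there. A component may then undermine the very thing it is supposed to improve.

ParB can travel several kilobases from parS, so 600 bp offers no protection. If replication suffers, retention will understate partition activity, and I might record a sound cassette as dead. This probably explains such masking in E. coli, though the evidence is slim. In P. putida it is only a suspicion, and I cannot assume that the remedy transfers either.

I will ask for a symmetric, high-affinity lac operator at each end of the cassette, with the replicon and marker outside, and for lacIq on the backbone. The intended barrier is bound LacI, and operators without extra repressor fall short even in E. coli. The medium must contain no lac inducer.

After confirming that P. putida rapidly loses the empty vector, we will compare empty and cassette-bearing vectors, each with and without lacIq, and measure copy number by qPCR. If stabilization appears only with lacIq, I will take spreading as the likely explanation and keep that backbone for the assay.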